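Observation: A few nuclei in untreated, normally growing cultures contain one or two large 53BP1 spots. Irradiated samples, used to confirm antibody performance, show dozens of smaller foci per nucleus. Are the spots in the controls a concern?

No, one or two large spots in a few untreated nuclei are normal. They are almost certainly 53BP1 nuclear bodies, which form after mitosis around DNA left incompletely replicated in the previous cycle. They persist through G1 and resolve during S phase. The dozens of smaller foci after irradiation show that your antibody is working, so you can carry on.

If you'd like confirmation, co-stain for Cyclin A, since the bodies should sit mainly in Cyclin A-negative nuclei. You may also see matching patterns in neighbouring daughter cells in your existing images. γH2AX won't distinguish them from induced foci because it marks both.

They mainly matter when you quantify:

- Include an untreated sample in every experiment and report its baseline. Use the same exposure throughout, set for the smaller foci, because automatic scaling to a bright body can hide faint ones.
- Report foci per nucleus, or use a cutoff such as more than five foci to call a cell positive. Scoring any nucleus with a spot as damaged will inflate your background.
- If you count bodies separately, choose a size threshold from your controls and apply it to every sample. Take care at late times after irradiation, when persistent foci also become large.
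- Compare cultures at similar density, because a change in the G1 fraction can change how many cells have bodies.

The normal frequency varies between lines and is often higher in cancer cells, so score about 200 untreated nuclei now as your own reference. I'd only investigate if that fraction climbed clearly over time, or if controls began showing many small foci or more micronuclei. In that case, test for mycoplasma and thaw an earlier passage.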